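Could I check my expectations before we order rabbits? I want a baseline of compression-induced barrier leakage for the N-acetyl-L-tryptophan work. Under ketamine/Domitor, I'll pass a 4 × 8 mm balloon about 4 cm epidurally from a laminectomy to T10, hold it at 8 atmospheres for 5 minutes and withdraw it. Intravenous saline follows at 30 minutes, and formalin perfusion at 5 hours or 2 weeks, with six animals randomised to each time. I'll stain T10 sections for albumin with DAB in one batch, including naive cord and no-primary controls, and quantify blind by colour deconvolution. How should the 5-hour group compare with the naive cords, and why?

Naive cords differ from injured cords in surgery and catheter passage as well as compression, so any leakage from those steps will not cancel. However, the laminectomy lies about 4 cm from T10, and the deflated catheter stays outside the dura. To change the interpretation, its passage would have to rival a 4 mm balloon occupying much of the canal for five minutes. Slight surface leakage is plausible, but extensive parenchymal leakage is unlikely. A sham would be needed only to apportion that small contribution exactly.

Perfusion may also differ, because damaged vessels can retain blood and therefore albumin. This would add signal within vessels and haemorrhages, but would not explain diffuse staining throughout the surrounding tissue. The no-primary controls should include injured sections, since red-cell peroxidase activity is greater there.

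The 5-hour cords should therefore show clearly more albumin staining at T10 than naive cords, where it should be faint and largely confined to meninges and residual vessel contents. Compression tears microvessels and disrupts endothelial junctions, and reperfusion drives plasma albumin into the tissue. At five hours the barrier is still open and little albumin has been cleared. Staining should be strongest in the vascular grey matter and extend into white matter, providing a suitable baseline.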